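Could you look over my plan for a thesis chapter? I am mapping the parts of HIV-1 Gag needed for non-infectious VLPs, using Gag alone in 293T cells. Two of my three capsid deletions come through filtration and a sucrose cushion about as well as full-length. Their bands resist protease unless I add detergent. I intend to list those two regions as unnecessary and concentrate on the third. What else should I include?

Get electron micrographs before listing either region as unnecessary. Gag that assembles badly can still pellet abundantly. The suspected carriers are shed vesicles, which could also protect it from protease. Testing myristoylation dependence would leave the same ambiguity.

1. Repeat the panel in independent transfections, including full-length Gag and empty vector.
2. Blot lysates and pellets alike. Express each mutant's pellet-to-lysate ratio as a percentage of the full-length ratio, labeled "release of pelletable Gag".
3. Fix the cells at harvest, near 48 hours, and have them thin-sectioned. Be sure to include your two apparently normal mutants.
4. Inspect the cell surface, interior and surroundings for round buds and free shells like those of full-length Gag, about 100 nm in diameter.
5. Wherever a good band comes without shells, image the pellet as well.

If you find particles, that region belongs on your list. If you find only dense stretches of membrane, recognizable VLPs require it in your system, whether for folding or for assembly contacts. Until then, describe VLP formation as undetermined.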